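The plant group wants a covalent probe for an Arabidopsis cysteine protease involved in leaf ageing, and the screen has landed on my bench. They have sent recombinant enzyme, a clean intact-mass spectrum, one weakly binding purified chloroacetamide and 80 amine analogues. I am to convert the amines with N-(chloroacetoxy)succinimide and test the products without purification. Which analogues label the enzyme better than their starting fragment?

My biggest decision is how to finish the reactions. Spare ester can acylate the protease, which makes a hydroxylamine quench tempting. Yet nothing removes that hydroxylamine afterwards, and some proteins stop giving a usable mass spectrum when exposed to it. The effect is known among deubiquitinases, where even close homologues differ. Its mechanism and its reach into other families are unsettled, so I will check this enzyme directly.

1. I will set up four protein samples containing DMSO, hydroxylamine, quenched amine-free reaction mixture or unquenched amine-free mixture. Concentrations, buffer, time and temperature will match the screen.

2. I will read absolute signal, mass and adducts. If the signal survives, I can quench. If hydroxylamine weakens it, I will work unquenched, as long as that blank shows mainly unmodified protease with little chloroacetylation (+76 Da each). If neither works, I will cut the ester or purify.

3. For synthesis, I will combine 20 µL of 10 mM amine in DMSO with 20 µL of DMSO holding two equivalents of ester and three of diisopropylethylamine. DMSO-only and reagent-only wells go alongside. After an hour I will check conversion by LC-MS.

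4. For a tolerant enzyme, I will quench a separate aliquot just before use, at the tested concentration. Otherwise I add nothing.

5. I will dilute the nominal 5 mM products to 50 µM with 0.5–1 µM protease in 25 mM HEPES pH 7.5 and 50 mM NaCl, then measure after 24 hours at 4 °C. Unquenched wells could contain up to 50–100 µM ester, and the reagent-only wells will reveal what it actually does.

6. I will accept expected single adducts exceeding the purified parent's labelling at 50 µM, and reject multiple labellers.

7. I will purify and retest the winners. Extra labelling might merely reflect reactivity or lipophilicity, so a probe also needs competitive profiling in leaf lysate.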